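Dear colleague,

A big change in a small compartment looks like a small change once you add in its surroundings. Trypanosome parasites fed heavy-carbon acetate build it into fatty acids, yet their total fatty acids show no detectable enrichment. Probably the large existing supply, partly taken from serum, drowns out the new material.

Likewise, the kinase Akt can markedly alter the protein complexes that it holds, but it holds very few. Isolate the whole population and nothing seems to happen. Isolate Akt with its passengers and you see the change. Each bulk measurement is mostly bystanders.

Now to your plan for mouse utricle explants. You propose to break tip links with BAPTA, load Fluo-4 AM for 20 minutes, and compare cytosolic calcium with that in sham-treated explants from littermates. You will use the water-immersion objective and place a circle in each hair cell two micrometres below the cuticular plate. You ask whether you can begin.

First find out how much of the light in that circle comes from bystanders, because they would pull your ratio toward one. In chick cochlear hair cells, the upper soma keeps a punctate glow after transduction stops, even with brief loading at room temperature. The dye is probably trapped in organelles, as unresponsive as the old fat or the unbound complexes. I can only suspect this in your utricles, but it could persuade you that their calcium is independent of transduction.

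The chick remedy resembles the Akt one: select the responsive fraction. It lies in the lower half of the cell, where breaking tip links about halves fluorescence. Don't assume that size for mouse. Load a pilot for 15 minutes at room temperature, take whole-cell stacks, and plot intensity from bundle to base in both groups. If my suspicion holds, apical puncta should persist while the base dims. In that case, measure from mid-soma to just inside the basal pole, keeping below the puncta by one rule throughout.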